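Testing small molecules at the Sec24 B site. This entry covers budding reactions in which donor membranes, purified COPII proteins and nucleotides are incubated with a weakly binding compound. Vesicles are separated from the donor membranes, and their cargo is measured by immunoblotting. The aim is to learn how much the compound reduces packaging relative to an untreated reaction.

1. Replace B88 or KHM with 20 mM HEPES (pH 7.2), 110 mM KCl and 2 mM MgCl2. Their acetate binds the arginines that grip cargo and drug carboxylates, and may mask inhibition.
2. Wash and resuspend membranes in this buffer, because pellets carry acetate over.
3. Keep coat stocks in chloride, since they also contribute salt.
4. Match sodium salts of compounds with NaCl, because sodium acetate would add a competitor to the control.
5. Run both anions at equal ionic strength, with and without compound, as acetate's effect on budding has not been quantified.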